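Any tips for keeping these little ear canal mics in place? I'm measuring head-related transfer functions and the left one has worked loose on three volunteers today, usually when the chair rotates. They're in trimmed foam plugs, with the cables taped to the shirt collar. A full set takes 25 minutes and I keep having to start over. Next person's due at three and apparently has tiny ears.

The collar tape is the likely culprit, because any head movement tugs on the plug. Loop each cable over and behind the ear, tape it to the skin there and on the neck, and leave slack below. Secure the rest to the chair, then watch the left cable through a full rotation.

For three o'clock, prepare some small or child-size plugs, slimming them rather than shortening them so they still grip. Pull the pinna up and back, insert until the mic is flush with the canal entrance, and hold for 30 seconds. If foam won't stay, try moldable silicone at the entrance, keeping the port clear.

Save in five-minute blocks and repeat a frontal reference after each, so a slip costs only one block, provided the reference matches after reseating.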